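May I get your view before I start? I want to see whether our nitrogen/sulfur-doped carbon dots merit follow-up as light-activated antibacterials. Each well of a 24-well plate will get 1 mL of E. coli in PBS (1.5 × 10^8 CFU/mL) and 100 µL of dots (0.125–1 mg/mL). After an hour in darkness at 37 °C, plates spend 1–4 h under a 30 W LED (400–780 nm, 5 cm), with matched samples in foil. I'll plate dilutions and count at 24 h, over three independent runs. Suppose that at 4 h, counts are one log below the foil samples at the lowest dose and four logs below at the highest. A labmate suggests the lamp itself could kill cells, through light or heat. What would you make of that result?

The telling detail is the three-log gap between your lowest and highest doses, because those wells all sit under the same lamp for the same four hours. A 30 W LED at 5 cm could certainly warm a plate, and its blue output can injure E. coli in PBS, so your labmate's idea is physically reasonable. But how much could it account for? If the lamp alone killed four logs, the lowest-dose wells would have lost about four logs too. They lost one, so with reasonably even illumination, roughly one log is the most you could assign to the lamp by itself. The remaining thousandfold drop goes with adding more dots, and since each dose is compared with its foil partner, ordinary dark toxicity is already accounted for.

Could more dots mean more absorbed light and warmer wells? Perhaps slightly, at final concentrations of about 11–91 µg/mL, but that would still be the dots acting under light. It bears on the mechanism, which is a question for the follow-up.

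So I would read that result, repeated across your three runs, as dose-dependent, light-activated killing by the dots. I wouldn't credit them with the whole one-log drop at the lowest dose, and an illuminated well with PBS in place of dots would apportion that, but your decision doesn't hinge on it. A 99.99% reduction relative to foil at about 91 µg/mL merits follow-up.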